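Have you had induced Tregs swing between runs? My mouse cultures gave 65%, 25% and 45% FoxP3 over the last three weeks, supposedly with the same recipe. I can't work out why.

I have no bench experience of my own, but swings like that are common, and I'd suspect the TGF-β first.

1. TGF-β loses activity with thawing and dilute storage. Reconstitute as directed, with carrier protein, and use single-use aliquots at 2 to 5 ng/ml.
2. Memory cells inhibit conversion. Check that your input is over 95% CD44-low CD62L-high.
3. Stimulation varies with coating and density. Coat overnight with 2 µg/ml anti-CD3, seed consistently, and keep IL-2 at 100 U/ml and the serum lot fixed.

Next run, split one prep between old and fresh TGF-β at three anti-CD3 doses, and read on day 3. Stain spleen alongside, where about 10 to 15% of CD4 cells should be FoxP3-positive, to catch fixation problems. If variation persists, 10 nM retinoic acid usually helps.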